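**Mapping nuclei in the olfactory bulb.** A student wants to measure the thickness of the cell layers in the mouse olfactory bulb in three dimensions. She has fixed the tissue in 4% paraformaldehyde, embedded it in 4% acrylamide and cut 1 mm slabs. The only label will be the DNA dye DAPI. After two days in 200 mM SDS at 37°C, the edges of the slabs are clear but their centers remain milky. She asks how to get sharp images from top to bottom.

Most people would put the slabs back in SDS until they turn clear, and here that is the right choice.

Clearing by eye causes trouble when tissue is destined for antibodies. In 500 µm brain sections under these conditions, immunolabeling is generally best after one to two days and extends less deeply by the third, probably because the detergent damages protein epitopes. Clearing time must then be set from each antibody's staining depth profile. This student, however, is using DAPI alone. It is a small molecule that binds DNA and needs no epitope, so her task is simply to reduce light scattering.

She should proceed as follows.

1. Return the slabs to fresh 200 mM SDS with 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. Rock them gently at 37°C.
2. Inspect them daily over a printed grid. Stop when the centers are as clear as the edges, or when they no longer improve.
3. Wash for a day in several changes of PBS with 0.2% Triton X-100 to remove the SDS.
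4. Stain with DAPI at about 1 µg/mL for a day at room temperature in the dark, then wash in PBS.
5. Soak the slabs in a refractive index matching medium suited to the objective until they are evenly transparent.
6. Mount them with spacers and image the full thickness.
7. Trace the layer boundaries, allowing for any swelling or shrinkage of the slab when reporting dimensions.

Laboratories report mixed results on how tissue responds to time in SDS, so she should take one slab through to imaging first. If its central nuclei are distinct and its layers are intact, she can finish the others in the same way.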